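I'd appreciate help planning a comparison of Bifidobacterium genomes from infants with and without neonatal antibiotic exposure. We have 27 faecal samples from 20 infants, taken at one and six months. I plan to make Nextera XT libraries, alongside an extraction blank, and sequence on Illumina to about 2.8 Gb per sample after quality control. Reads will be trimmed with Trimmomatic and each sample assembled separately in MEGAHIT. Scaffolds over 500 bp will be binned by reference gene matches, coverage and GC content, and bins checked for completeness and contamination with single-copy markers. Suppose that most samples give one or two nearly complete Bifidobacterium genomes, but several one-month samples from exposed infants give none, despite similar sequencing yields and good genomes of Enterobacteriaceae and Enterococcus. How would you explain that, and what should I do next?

Let's ask where we could lose Bifidobacterium between stool and bin. Its tough wall resists gentle extraction, while Nextera tagmentation and PCR can underrepresent its GC-rich DNA. But the same handling recovers it from most samples, and the negative samples yield Enterococcus, another tough Gram-positive. Unless they were processed separately, these biases are unlikely to erase it selectively.

Next, we could have reads without a genome. At 2.8 Gb, a roughly 2.3 Mb genome making up 1% of reads gets about 12-fold coverage, so recovery should fail somewhere below that. Mixed strains can also fragment assemblies, but an abundant population would still leave plenty of recognisable reads and contigs.

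Our likeliest explanation is therefore real depletion: antibiotics have suppressed or delayed bifidobacterial colonisation, leaving Enterobacteriaceae and Enterococcus dominant. No bin means scarce, though not necessarily absent.

Next we should map all reads, including the blank's, to Bifidobacterium references and use genus-specific qPCR to measure the load per gram. We should also check delivery mode, feeding and any paired six-month samples for recovery. We keep the negative samples in the abundance analysis, and restrict gene-content comparisons to recovered genomes, noting that these represent only well-colonised infants.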